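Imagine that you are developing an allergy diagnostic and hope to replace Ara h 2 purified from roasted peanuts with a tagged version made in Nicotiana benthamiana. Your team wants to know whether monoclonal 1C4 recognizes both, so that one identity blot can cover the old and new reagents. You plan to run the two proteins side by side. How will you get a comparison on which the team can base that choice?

Reduce both proteins with DTT before they go on the gel. Use a 4× SDS sample buffer containing 300 mM DTT, diluted to 1× with sample, and heat at 95 °C for 10 minutes. Leave out the DTT and 1C4 still detects your plant-made protein, but the roasted-peanut lane stays blank even though the protein is there. That one good band would persuade you that the blot was sound and that the antibody was useless for your old reagent. So base the team's choice on the reduced pair.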